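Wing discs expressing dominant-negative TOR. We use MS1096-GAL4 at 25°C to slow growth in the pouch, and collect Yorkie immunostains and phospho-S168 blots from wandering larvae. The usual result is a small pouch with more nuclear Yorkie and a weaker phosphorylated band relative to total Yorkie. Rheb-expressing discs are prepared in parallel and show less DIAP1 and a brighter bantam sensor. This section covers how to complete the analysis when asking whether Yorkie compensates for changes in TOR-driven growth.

1. **Measure transcription in both genotypes.** Use fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, with Yorkie knockdown to establish that each can decline. The apparent compensation can be false in both directions. Low TOR makes Yorkie look activated while its binding and output fall, and high TOR lowers DIAP1 and bantam without detectably inhibiting it.
2. **Repeat the inhibition cross at 29°C.** Stronger GAL4 induction can reveal an ex-lacZ decrease that is missed at 25°C.
3. **Check DIAP1 staining against the diap1 reporter.** Protein loss with unchanged transcription suggests a route around Yorkie. The bantam sensor cannot settle this, because both products oppose apoptosis and could be lowered by the same death response.
4. **Score localization and S168 phosphorylation together with the reporters.** Neither shows that Yorkie is working at its targets. Score the pouch separately, as unproductive nuclear accumulation has not been seen in hinge or body wall.
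5. **Settle disagreements by chromatin immunoprecipitation.** Dissect 150–200 discs per genotype. Normal diap1 enrichment is only two- to threefold, so IgG, unrelated-locus and Yorkie-knockdown controls are essential. Strong TOR inhibition may roughly halve occupancy. Because prolonged inhibition leaves little tissue, induce it throughout grown discs 8–10 hours before dissection.
6. **Stain Rheb discs for active caspase.** Death can mask added growth. Supply DIAP1 or bantam at levels that cause no overgrowth alone, and expect substantial enlargement if it does, with more when both are restored.
7. **Base the conclusion on output.** Write that Yorkie activity is reduced when reporters decline, ideally with lower occupancy and unaffected unrelated genes. If Rheb data consist only of DIAP1 and the sensor, state those changes and that a Yorkie-independent cause is favored. Support for these patterns is narrow and the repression mechanism is unknown, so run the controls with your own stocks.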